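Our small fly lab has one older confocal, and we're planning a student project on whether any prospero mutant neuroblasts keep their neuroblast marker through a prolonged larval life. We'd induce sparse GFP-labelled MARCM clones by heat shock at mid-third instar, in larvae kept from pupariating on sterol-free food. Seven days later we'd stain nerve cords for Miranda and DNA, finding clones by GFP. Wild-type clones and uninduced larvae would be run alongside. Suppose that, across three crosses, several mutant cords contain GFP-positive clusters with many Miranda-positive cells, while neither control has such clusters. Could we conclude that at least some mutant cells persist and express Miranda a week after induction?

Let's start with how a cell turns green. Heat shock triggers recombination, and after division one daughter can be homozygous for the prospero mutation and lack GAL80. A week is ample for inherited GAL80 to decay. Leaky FLP or spontaneous GAL80 loss could also label cells, perhaps much later than we intended, but that should happen in uninduced larvae of the same genotype too, and they show no such clusters.

Next the clones spend seven days in sterol-starved animals. Some larvae will die, and some clones may die, differentiate or lose their label. Those losses would matter if we wanted the fraction that persists, but they cannot create the clusters we see. Could the diet or heat shock itself keep cells Miranda-positive? Our wild-type clones get both treatments without forming such clusters, so neither is sufficient.

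GFP could also end up in the wrong cells, since glia engulf dying neighbours. That would give us scattered debris, though, which is a poor match for groups of intact, nucleated cells expressing Miranda. At the microscope, an older confocal might blur a neighbouring wild-type neuroblast into a green clone, or leak some GFP into the Miranda channel. One neighbour cannot account for many positive cells, ordinary optical sections resolve cells of this size, and bleed-through should affect the wild-type clones as well. Finding several cords across three crosses also makes a one-off staining or stock error implausible.

Finally, the cells we fix may be descendants of those first labelled, and an endpoint cannot tell us whether Miranda stayed on continuously. Our claim needs only mutant cells to be present and expressing it on day seven, so neither point undermines it.

So yes, we could conclude that at least some cells of the mutant clones persist and express Miranda a week after induction under these conditions, and we can run the project as planned.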